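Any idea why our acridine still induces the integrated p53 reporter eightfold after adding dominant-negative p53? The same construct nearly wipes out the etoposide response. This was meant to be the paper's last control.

My best bet is that the acridine activates the reporter independently of p53, since the etoposide result shows your dominant negative works. I would consider three explanations, in this order.

1. The acridine is destabilizing nucleosomes. Unlike etoposide, some intercalators evict histones, which can activate integrated reporters and endogenous p53 targets without p53. This may not hold for every compound or line, so blot chromatin fractions for histone loss, with CBL0137 as a positive control. Also test an integrated reporter with mutated p53 sites, using a pool to average out integration effects. Similar induction there means the signal is nonspecific.
2. It is stabilizing the reporter protein. If this is firefly luciferase, inhibitors can make the enzyme accumulate and paradoxically raise the signal. Reporter mRNA would stay flat, and you would need a different readout.
3. It is overcoming the dominant negative. Some acridines stabilize p53 very strongly, so compare p53 levels with those after etoposide, and retest at lower doses or with TP53 siRNA.

The quickest way to narrow these down is one qPCR experiment for reporter mRNA, CDKN1A and MDM2, using vehicle, acridine and etoposide, each with and without the dominant negative.

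If the endogenous targets are blocked while the reporter stays up, your conclusion holds, and that qPCR becomes your final control, reported alongside the reporter result. If they also stay up, test matched TP53 knockout cells. Induction that survives knockout is p53 independent, and the paper should say so. Compare absolute increases as well as folds, since p53 may still contribute in the parental cells.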